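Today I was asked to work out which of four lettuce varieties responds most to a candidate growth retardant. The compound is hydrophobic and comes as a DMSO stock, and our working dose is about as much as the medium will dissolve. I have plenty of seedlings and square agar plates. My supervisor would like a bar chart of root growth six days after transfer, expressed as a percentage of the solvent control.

That dose makes me wonder whether the compound will act all week. Rapamycin, also poorly soluble, can lose its effect on Arabidopsis roots in a couple of days. Precipitation is only a possible explanation, and I have no evidence about this retardant. Still, if it worked for just two days, my bars would show roughly a third of the effect, or less if the roots speed up with age. All four varieties might look alike.

So I'll run a pilot on fresh plates, giving every variety its own matched DMSO control. I'll tick off tip positions at transfer and at the same hour daily, watching for deposits. One final scan will give me the distances between ticks.

The number I want is a day's mean treated growth divided by that variety's mean control growth on that day. If it drifts up to 1, I'll build the chart from one early period common to all varieties and list recovery times separately. If it stays low and flat, the requested chart is fine. Either way, I'll attach the daily curves, with uncertainty from replicate plates.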